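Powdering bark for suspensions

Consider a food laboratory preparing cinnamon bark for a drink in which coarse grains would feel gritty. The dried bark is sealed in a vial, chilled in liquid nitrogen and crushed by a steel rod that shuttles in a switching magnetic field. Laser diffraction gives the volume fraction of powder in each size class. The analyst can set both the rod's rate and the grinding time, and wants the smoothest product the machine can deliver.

Particle size from a magnetically driven mill can trace a U-shaped curve against rate, falling to a minimum and then climbing again. The fastest setting may give about twice the diameter of the best one, and running longer need not repair the difference. Choosing top speed and adjusting only the timer can therefore miss the finest powder entirely. One untested explanation is that the field reverses before the rod finishes its stroke.

Begin with the intended vial load at 10 per second. Precool for 5 minutes, then run four 3-minute cycles separated by 1 minute of cooling.

The decisive step is to repeat this program on fresh bark at 8, 12 and 15 per second. Keep the spacing close, since an error of two can enlarge the particles by about half.

For each powder, calculate the surface-weighted mean, D[3,2] = 1/Σ(vᵢ/dᵢ), where vᵢ is the volume fraction at diameter dᵢ and the fractions sum to one. Favor the smallest value. Inspect D90 as well, the diameter below which 90% of the volume lies, because it reveals the coarse grains responsible for grit.

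Next, hold the best rate and try four cycles of 1, 2, 3, 4 and 5 minutes each. Take the shortest time on the plateau. Verify the chosen rate and its neighbors with independently milled loads. Whenever size stalls at a fast setting, slow down before adding cycles. If trials are impossible, four 4-minute cycles at 10 per second are a provisional choice.

Roasting at 180 °C for 15 minutes can make dried root grind finer, though a few minutes more may scorch it. Bark would need its own check. Roasting changes color, solubility and composition, so omit it when native properties matter.

These settings rest on narrow evidence from root. Compare rates again for any new material, load or vial, and do not apply them to ball or rotor mills.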